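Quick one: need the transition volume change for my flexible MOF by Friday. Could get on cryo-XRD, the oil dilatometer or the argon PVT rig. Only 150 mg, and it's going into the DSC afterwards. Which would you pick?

Take cryo-XRD. It gives both cell volumes from 5 to 10 mg and leaves the rest clean for DSC. Oil can enter the pores and spoil the sample, while argon adsorbs and can change the transition itself. Hours at high gas pressure may leave the transition shifted and some powder inactive even after venting.

1. Seal the powder in a capillary, without grinding, in the same guest state as the DSC sample.
2. Collect patterns every 10 K across the transition, cooling and warming.
3. Fit both cells and extrapolate their volumes per formula unit to the same transition temperature, so thermal expansion doesn't bias the difference.

If XRD falls through, use the dilatometer after the DSC, with the sample sealed in a flexible capsule and a blank subtracted. The argon rig only wins if you want the gas-induced transition, in which case set aside the DSC portion first.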